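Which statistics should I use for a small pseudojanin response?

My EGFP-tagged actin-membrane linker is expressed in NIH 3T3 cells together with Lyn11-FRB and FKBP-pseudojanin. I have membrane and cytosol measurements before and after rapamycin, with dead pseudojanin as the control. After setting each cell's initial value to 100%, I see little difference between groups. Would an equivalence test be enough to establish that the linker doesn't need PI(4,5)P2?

No test on those two groups can establish that, because both express Lyn11-FRB. That construct can push a peripheral protein off the membrane by itself. Setting the initial value to 100% then makes a depleted membrane pool look intact, and you end up testing only the leftovers. A working lipid reporter would not rule this out.

Here is what to do, with the first two steps mattering most.

1. Collect the missing baselines. Without rapamycin, image linker alone, linker with Lyn11-FRB, and linker with both components. Image free EGFP separately. Hold expression, total DNA and time since transfection constant. Lipid probes can compete with the linker, so put them in other wells.

2. Score each cell as L = 100 × M/(M + C), where M and C are its average membrane and cytosol intensities. Compare these scores directly, with no baseline normalization, and examine any cortical structures the linker usually forms.

3. Work out your available range. Total detachment leaves 100 × L(EGFP)/L(baseline) percent. For illustration, with EGFP at 18, a baseline of 54 can fall to a third, whereas a baseline of 24 can only fall to three quarters.

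4. If the anchor lowers the score, titrate it down or swap tethers. Then show that the baseline returns and that rapamycin still dislodges a PI(4,5)P2 probe. If the score is unchanged and far above EGFP, analyze your existing data as a measure of retention over minutes.

5. Challenge the negative with no anchor present. Co-express constitutively active 5-phosphatase IV for approximately 14 hours, using inactive enzyme and linker alone as references. The PI(4,5)P2 probe should lose its membrane signal, and a phosphatidylserine probe should keep it.

A drop seen only with active 5-phosphatase IV argues for lipid dependence despite your acute result. It doesn't prove direct binding, since long depletion can act indirectly.

The anchor effect rests on evidence from one protein in one cell line, and its mechanism is unknown. Your baselines will tell you whether it applies.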